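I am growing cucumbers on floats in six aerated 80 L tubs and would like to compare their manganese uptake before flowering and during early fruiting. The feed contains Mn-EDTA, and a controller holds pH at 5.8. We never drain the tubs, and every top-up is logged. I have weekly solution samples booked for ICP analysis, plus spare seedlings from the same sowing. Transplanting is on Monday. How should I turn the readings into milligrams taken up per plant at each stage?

The usual calculation subtracts remaining manganese from supplied manganese and calls the difference uptake, but this can overstate uptake twofold or more. Anywhere from none to over half of the depleted Mn may be missing from the plants, even with your chelate and pH. That share can also change with growth stage, so an apparent rise at fruiting could mislead you. Build the comparison around harvested plants.

1. On Monday, dry, weigh and analyze some spare seedlings to establish their starting Mn content.
2. Analyze the fresh feed. Total each tub's inputs from the initial fill, top-ups and pH-control additions.
3. Harvest three tubs before flowering and three during early fruiting. Record each final solution volume and concentration.
4. Separate young leaves, mature leaves, stems, roots and any fruit. Dry, weigh and analyze each fraction. Mature leaves can be several times richer in Mn, so young leaves cannot represent the canopy.
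5. Sum dry mass (kg) × concentration (mg/kg) across fractions, then subtract the seedling content. This gives cumulative uptake per tub. Divide by plant number, and use the difference between harvest means for the later stage.
6. For Mn and several other elements, calculate each tub's recovery as (uptake + final concentration × final volume) / total input.

If most elements recover 90 to 110% and Mn falls short, report the shortfall as unaccounted for. Do not assign it to roots, which you have already counted. Precipitation and microbial oxidation are plausible but unconfirmed, and analyzing an acid rinse of the emptied tubs may help locate it. If all elements deviate together, check volumes and drying. If one exceeds 110%, recheck the fresh feed for an excess.

Should tissue analysis prove impossible, present depletion only as an upper bound for each stage, with no fixed discount.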